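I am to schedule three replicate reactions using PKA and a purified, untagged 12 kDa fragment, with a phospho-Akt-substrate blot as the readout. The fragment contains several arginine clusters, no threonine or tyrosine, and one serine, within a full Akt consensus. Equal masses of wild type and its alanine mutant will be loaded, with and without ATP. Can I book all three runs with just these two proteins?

Poor expression of the mutant would be the usual worry, but I am loading equal masses of purified material.

What makes me pause is relying on the one perfect match. Strict definitions overlook real cases that fit only partly, provided that such cases exist. Akt-substrate antibodies can detect PKA-type sites missing the −5 arginine, so proteins with several phosphorylated basic sites can need combined mutations to lose their band.

Could the other arginine clusters do that here? Each would need a residue to accept the phosphate, and the fragment has only one. Replacing it leaves PKA nothing to modify.

I will book all three runs with the two proteins. Each needs four lanes, covering both proteins with and without ATP, and any ATP-dependent fragment band should disappear in the mutant.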